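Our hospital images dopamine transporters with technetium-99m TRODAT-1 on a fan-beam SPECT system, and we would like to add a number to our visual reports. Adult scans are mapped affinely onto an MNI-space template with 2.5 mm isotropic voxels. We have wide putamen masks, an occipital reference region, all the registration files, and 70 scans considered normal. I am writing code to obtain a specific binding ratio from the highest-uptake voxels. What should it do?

The standard recipe averages an identical number of voxels in every patient, and its weakness is that it flatters small heads. Striatal volume increases only as about intracranial volume^0.4. Stretch a small head to fill the template and its striata become unusually large, so the selected voxels all sit in the brightest center. A diseased putamen may then pass as normal, while large heads are penalized. This is geometric, so it should hold with your tracer and collimators.

Have your code first convert each registration into a matrix A that takes patient millimeters to template millimeters. Take out any voxel dimensions, and invert it if your software saves the reverse mapping. Then calculate DET = |det(A[:3,:3])|. Test this on a conspicuously small head and a large one: the small head must score higher. Most values should fall between 0.9 and 2.0, around 1.4.

Next comes the line that matters most. Your voxels occupy 15.625 mm³, so 10,000 mm³ is 640 voxels, and the count per side should be **N = round(640 × DET^0.6)**. That gives 783 at DET = 1.4 and 970 at DET = 2.0. Confirm that each mask is substantially bigger than your maximum.

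Report SBR = (mean of the N highest voxels / occipital uptake) − 1, letting the lower side determine the category. Build your reference limits from normal scans processed this way, because fixed-count limits will sit too high, probably by around 10%.

Your tracer, camera, and reference region need their own check. The exponent is also approximate, being based on whole-striatum MRI in older people, and may undercorrect the putamen. Run your normal scans with both constant and scaled counts, and regress each result on DET. You want a flatter positive slope, a smaller spread, and better separation from clearly abnormal scans. Reconsider the formula if you later adopt nonlinear warping, native-space analysis, or close-fitting anatomical masks.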